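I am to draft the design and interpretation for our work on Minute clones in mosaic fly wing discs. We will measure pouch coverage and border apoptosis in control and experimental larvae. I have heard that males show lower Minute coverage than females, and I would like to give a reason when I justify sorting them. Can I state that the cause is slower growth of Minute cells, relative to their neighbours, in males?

I can write it as the probable cause, and no more firmly than that. The difference itself I can state outright: Minute cells cover less of the pouch in males. It holds for RpS3 and RpL27A, with flip-out or mitotic recombination, with X-linked or autosomal FLP, and when Xrp1 is reduced.

Growth is the best candidate because border apoptosis in late third-instar RpS3+/− flip-out clones does not detectably differ between the sexes. Still, a single late stain could overlook losses that build up over time, and developmental timing might also account for the gap. Nor can I tell whether it comes from the Minute cells themselves or from competition, so "stronger competition in males" stays out.

Sorting is justified by the gap alone, since a female-heavy sample can pass for a rescue. I'll compare about 15 larvae of each sex per genotype from the same vial and heat shock, try within-sex comparisons first if they differ, and report border death separately.

My sentence will read: "Minute coverage is lower in males, probably reflecting slower relative growth, so we will compare genotypes within each sex and batch."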